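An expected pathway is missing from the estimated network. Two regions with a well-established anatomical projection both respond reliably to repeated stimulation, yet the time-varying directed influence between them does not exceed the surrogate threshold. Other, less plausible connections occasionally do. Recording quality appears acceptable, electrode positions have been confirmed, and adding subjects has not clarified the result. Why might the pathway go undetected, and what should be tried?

My best bet is that the stimulus drives both regions so reproducibly that the source adds little predictive information. Granger-type measures detect what the source's past explains beyond the target's own past, and trial-shuffled surrogates retain the stimulus-locked response, so real transmission can fall below threshold. More subjects won't fix that. Plot the raw estimate against the surrogates first. If both rise together after stimulation, this is the likely cause. Analyse residuals after subtracting the evoked response, ideally fitting its amplitude and latency per trial, and vary stimulus strength or timing in future recordings.

If the estimate stays flat, check the timescale. The model's history (order times sampling interval) must cover the conduction and synaptic delay, while excessive downsampling can make that delay look instantaneous. For a 10 ms delay, try 500 Hz with orders of 10 to 15. Avoid narrowband filtering, and shorten the window or speed up adaptation if the response is brief.

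If you use a general linear Kalman filter, check whether it fits all trials jointly. At around 1000 Hz or more, with the usual adaptation constants (about 0.02), joint fitting can overfit and bury true links among false ones while model fit looks excellent. Extra lags or faster adaptation can then make things worse. Fit each trial separately and average the connectivity, accepting slightly later peaks, and see whether the pathway appears. To keep joint fitting, downsample to about 500 Hz with an order just covering the delay. A less certain option is the full rate with constants near 0.001.

Next, consider signal mixing and model size. A shared reference or unequal signal-to-noise ratios can both hide true links and create false ones, so use local bipolar signals or current source density, preferably from the layer receiving the projection. Fit the pair alone, then add likely common drivers. A link that disappears may be redundant with another channel or lost among too many parameters. If you use PDC, try spectral Granger too, because PDC's original normalisation shrinks links from sources with many outputs. The occasional implausible connections may simply be false positives, so correct across pairs and times.

The most useful overall check is to add a simulated connection with a realistic delay and strength to your recordings. If the pipeline misses it, your negative result says little. If it is recovered, the pathway may contribute little under this stimulus or act nonlinearly. The decisive fallback is to stimulate or silence the source while recording the target.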